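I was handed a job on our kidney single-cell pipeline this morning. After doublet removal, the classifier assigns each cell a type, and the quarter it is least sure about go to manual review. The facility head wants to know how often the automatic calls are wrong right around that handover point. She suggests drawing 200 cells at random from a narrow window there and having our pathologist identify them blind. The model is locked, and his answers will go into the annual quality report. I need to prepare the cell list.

A hurried switch to the most uncertain cells would give her the wrong number, probably an error rate well above the one at the handover. I was briefly tempted, because her window sits at the 75th percentile of uncertainty, and that is a poor place to collect training labels. A classifier repeatedly retrained on such a band tends to end up worse than one trained on random cells. If I were building a model, I would deal with doublets separately and label from the very top.

But this model is locked. Nothing the pathologist says will feed back into it, so my choice of cells cannot weaken it. I am estimating an error rate in a particular region, and a random sample of that region is the right sample.

I will do as she suggests. I'll fix the window, draw 200 cells, hide the predictions, and report the fraction on which he disagrees, with a binomial confidence interval. I'll state that the figure applies only to cells near the handover.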